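Picture a cloudy band between two liquids in a centrifuge tube. It appears when bacterial surfactants are extracted at the wrong pH, and it probably holds product tangled in protein. The chemist collects the clear solvent above it, dries and weighs that, and underestimates what the bacteria made.

Now picture a heart attack patient who dies just after reaching hospital. One country records an inpatient death, while another bills an outpatient visit. Compare their inpatient files, and the second country seems better at saving lives.

These share no mechanism, but in both, part of the total falls outside the count, and circumstances decide how large a part.

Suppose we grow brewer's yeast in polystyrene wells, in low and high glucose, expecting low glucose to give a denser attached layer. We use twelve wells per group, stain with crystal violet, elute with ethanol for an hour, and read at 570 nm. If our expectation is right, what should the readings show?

You want to say that low glucose will read higher. But we count only what transfers, and we are changing the layer it transfers from. The ethanol is our clear solvent, or our inpatient file. Dye remaining in the well is our cloudy band, or our unlisted patient. If the denser layer keeps a larger share, the gap will shrink, perhaps to nothing, and we will reject a correct idea.

For yeast, I can only suspect this. In bacterial films on glass, though, ethanol does leave treatment-dependent amounts of dye, and beautifully matched readings can conceal a difference. So keep the plate. Drain it, give every well the same volume of 10% acetic acid for an hour, and read that too. Calibrate the dye in each solvent and add the masses. If retention is hiding an increase, it should appear in the acid fraction and in the totals.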